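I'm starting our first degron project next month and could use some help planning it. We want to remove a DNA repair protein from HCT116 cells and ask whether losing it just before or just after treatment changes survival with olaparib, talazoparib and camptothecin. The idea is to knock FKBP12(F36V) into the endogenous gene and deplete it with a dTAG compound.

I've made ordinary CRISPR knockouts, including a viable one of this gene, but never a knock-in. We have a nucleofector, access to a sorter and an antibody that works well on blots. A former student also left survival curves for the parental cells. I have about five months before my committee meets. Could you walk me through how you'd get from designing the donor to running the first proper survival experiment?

Five months is enough if you order reagents now and aim for validated clones by month three. Choose the terminus where published tags preserve function, or try both. Build a plasmid donor with a flexible linker, FKBP12(F36V), 2xHA and a P2A-separated fluorescent marker between 500 to 800 bp homology arms. Pick two guides cutting within about 10 bp of the insertion site, and make sure the donor can't be recut.

In month one, nucleofect Cas9 RNP with 1 to 2 µg donor per 200,000 cells, including a donor-only control for gating. After 7 to 10 days, sort positive single cells into three or four 96-well plates. If the gene is weakly expressed, use puromycin and blasticidin donors instead.

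In month two, screen by PCR across both junctions and the whole insertion, then sequence. Keep two or three clones showing only the shifted band on blots. If you get only heterozygotes, retarget the remaining allele. Use the student's curves to choose starting doses, but repeat them alongside the knockout while your clones grow.

In month three, test dTAG-13 and dTAGV-1 at 10 to 500 nM over 1 to 24 hours, and choose the lowest dose giving near-complete loss. Compare undepleted clones with parental and knockout cells on all three drugs, since a tag that is harmless with olaparib might still sensitise cells to talazoparib. Ideally they match the parent, while continuous depletion should resemble your knockout. Modest sensitisation is workable if you report it and the clones stay clearly more resistant than the knockout. If tagging alone closes most of that gap for any drug, switch termini.

In month four, seed about 500 cells per well in six-well plates, with more at toxic doses. The next day, give a 24 hour drug pulse at five or six concentrations chosen from the tagged clones' own curves. Within each clone, compare vehicle, depletion beforehand and depletion from drug washout, maintaining dTAG afterwards in both depleted arms. Include parental cells with dTAG, count colonies at 10 to 14 days, and normalise each arm to its own drug-free control. Stagger three repeats, leaving month five spare.

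Blot parallel wells, because degradation speed sets what "just after" means, and damage-bound protein may disappear more slowly.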